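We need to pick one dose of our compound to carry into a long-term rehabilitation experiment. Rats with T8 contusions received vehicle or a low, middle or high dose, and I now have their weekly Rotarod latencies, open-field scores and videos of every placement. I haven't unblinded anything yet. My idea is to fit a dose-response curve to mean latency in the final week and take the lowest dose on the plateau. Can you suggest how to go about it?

First establish which trials were attempts. Injured rats can decline to grip despite training. If a fraction p do so regardless of ability, their zeros multiply that dose's mean by 1 − p, so uneven refusal could create or hide your plateau. Removing all zeros would instead discard real disability.

Before unblinding, fix this procedure:

1. Define an attempt as a forepaw grasp with effort to stay on, which T8 injury permits.
2. Have two blinded raters classify every video independently of latency. The criterion is unvalidated, so check their agreement.
3. Retain attempted times, including 0 s for inability. Mark jumps, absent grasps and effortless releases as refusals, with blank times.
4. Average each rat's attempts per session, leaving sessions without any missing, and fit the curve.
5. Tabulate refusals by dose and week. Refit with refusals as zeros, since they may reflect impairment.

If the fits favor different doses, report that and rely on open-field scores, which should lead anyway unless participation was good. Next time, record attempts live, check for pain or illness, and allow two rested retries.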